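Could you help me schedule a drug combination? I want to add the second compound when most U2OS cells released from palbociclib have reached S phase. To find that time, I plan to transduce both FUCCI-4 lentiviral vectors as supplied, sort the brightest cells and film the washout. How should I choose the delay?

Entry times come from whichever cells your vectors and sort leave you, and yours could be abnormally slow. Stably expressed H1-Maroon1 can hinder U2OS growth, so excise it before packaging. Cdt1, SLBP and Geminin suffice to call G1, S and G2. Sort untreated, asynchronous cells, rejecting the Geminin-low group with the strongest Cdt1 and SLBP, since many are quiescent or senescent. Evidence for the histone effect is limited, so check doubling time against unmodified U2OS. Then film the washout and choose the delay at which most cells show rising Geminin.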